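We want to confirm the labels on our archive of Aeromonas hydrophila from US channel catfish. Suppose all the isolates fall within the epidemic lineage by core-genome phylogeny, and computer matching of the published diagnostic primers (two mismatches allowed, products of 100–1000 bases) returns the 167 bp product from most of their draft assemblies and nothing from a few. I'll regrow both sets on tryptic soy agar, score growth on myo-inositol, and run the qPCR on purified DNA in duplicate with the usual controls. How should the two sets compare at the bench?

A cell leaving the archive thaws, repairs itself and resumes dividing on tryptic soy agar within hours. One concern is that it could shed the marker during regrowth. However, a negative DNA preparation would require loss from nearly the whole population, which is unlikely for a chromosomal sequence over one or two passages. Moved to myo-inositol, the cell pauses while inducing its catabolic genes, then grows. That ability is characteristic of the epidemic lineage, and earlier growth on rich agar does not erase it.

The more serious concern is that a few isolates really lack usable primer sites. After lysis, each primer meets thousands of genome copies, broken at different places into pieces mostly far longer than 167 bases. In every cycle it has ample opportunity to find its site. The computer instead searches one incomplete reconstruction, in which a coverage gap, a contig break or a misassembled repeat can remove the predicted product while the cell's sequence remains intact.

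For the search failure to reflect biology, the locus would have to be deleted or rearranged, or a primer site would need at least three mismatches. Such clustered substitutions are improbable in a nearly clonal lineage. Absence of an accessory segment is more credible, because core-genome phylogeny does not guarantee its presence. Still, a few missing hits in draft assemblies of US catfish isolates, the population this assay was designed for, are more readily explained by assembly gaps.

The two sets should therefore most likely look alike, with both growing on myo-inositol and both giving the 167 bp product at similar Cq values for equal DNA input. No isolate should be relabelled on the computer result alone. If one is repeatedly negative despite amplifiable DNA, mapping its raw reads to the target would distinguish a true deletion from altered primer sites.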